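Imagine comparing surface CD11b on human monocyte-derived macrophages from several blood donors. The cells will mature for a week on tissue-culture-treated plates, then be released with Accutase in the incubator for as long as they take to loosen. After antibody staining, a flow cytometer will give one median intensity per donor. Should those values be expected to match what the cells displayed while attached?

Begin with what the cytometer sees, which is antibody bound after detachment. Each median therefore combines the cell's original state with any change during harvest. If some donors' cells take longer to loosen, that second contribution could vary too.

Such a change is known in mouse GM-CSF marrow macrophages on treated dishes. Accutase for 5 minutes at room temperature plus 10 at 37°C shifts their CD11b somewhat, whereas 10 minutes at room temperature with gentle scraping gives values comparable to EDTA. For human cells, the shift is a risk to check and the remedy is only a starting point, so a match cannot be assumed.

To expose a harvest contribution, hold the donor constant and vary the harvest. Give replicate wells the warm digestion, the 10-minute room-temperature digestion with gentle scraping, or 15 minutes of EDTA on ice with scraping. Record yield and viability, and compare every quantified marker in matched live gates, since mouse F4/80 differs moderately even without warming. A gap beyond replicate variation shows harvest dependence, though not which value is true.

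If room-temperature digestion agrees with EDTA and recovers enough cells, adopt it for every donor.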